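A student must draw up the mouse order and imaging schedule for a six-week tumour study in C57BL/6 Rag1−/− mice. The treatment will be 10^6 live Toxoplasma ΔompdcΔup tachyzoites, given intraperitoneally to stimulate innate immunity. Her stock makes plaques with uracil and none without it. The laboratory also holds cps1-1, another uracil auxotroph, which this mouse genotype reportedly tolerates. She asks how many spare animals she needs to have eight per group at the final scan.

**1. What must she establish before estimating losses?**

She must find out how little uracil lets her stock divide. Plaque assays detect revertants but can miss slow growth on traces of nutrient. ΔompdcΔup starts dividing at roughly 1 µM, about thirtyfold below cps1-1, so she cannot borrow that strain's safety record.

**2. How should she measure this?**

She should filter freshly released tachyzoites of both strains and wash them twice. Next she infects fibroblasts at a multiplicity of 0.1 for one hour without uracil, then rinses. Duplicate cultures receive zero uracil or twofold steps from 0.25 to 512 µM. At 32 hours, she counts parasites in 50 random vacuoles per culture. After three independent experiments, she plots mean parasites per vacuole against concentration and records where growth first exceeds the zero control and where it plateaus, extending the range if needed. If growth begins at low micromolar levels, or far below the reference, she should assume slow replication in mice.

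**3. What should she order?**

She should order only enough mice for a pilot. At her intended dose, she should expect ΔompdcΔup to kill Rag1−/− mice in two to three weeks, so spares cannot save the final scan. The more stringent strain is the better candidate.

No safe cutoff is validated, and rescue by host uracil is likely but unproven. She should therefore pilot the actual dose and genotype for at least four weeks, here preferably six, with wild-type controls and humane endpoints. She should count extracellular parasites and infected cells through day 12, because early samples miss expansion, and calculate net doublings as log2(recovered/inoculated). Reculturing with and without uracil separates reversion from rescue. She should also measure serum IFN-γ, IL-12 and IL-10, since inflammation may kill even at low burden. Pilot losses, together with expected tumour losses, then set the main order.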